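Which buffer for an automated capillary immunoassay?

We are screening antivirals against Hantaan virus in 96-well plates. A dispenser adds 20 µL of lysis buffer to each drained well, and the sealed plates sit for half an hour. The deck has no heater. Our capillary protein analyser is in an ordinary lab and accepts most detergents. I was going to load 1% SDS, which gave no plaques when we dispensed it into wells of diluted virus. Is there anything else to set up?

Yes, you need a trial plate containing infected cells. Wells of diluted virus can pass while screening wells stay infectious, because hantavirus in monolayers can survive half an hour of room-temperature 1% SDS. Try 0.5% NP-40 for 30 minutes instead. Although milder, it is the better starting point, and Triton is no substitute. The evidence is sparse and may not extend to your 20 µL format.

Use your most confluent, drug-free infected wells, the full buffer recipe and the lowest volume the dispenser delivers. Keep the robot's real mixing routine.

Collect replicate lysates inside containment and give each two rounds of dilution and 100-kDa ultrafiltration. Do likewise with saline-treated infected wells, and with uninfected lysate that you afterwards spike lightly with virus. These must both grow, proving that survivors would be recovered and could infect.

Leave everything on fresh cells for at least 7–9 days, ideally with extra passages, and check the medium for immunostained plaques. Any positive treated replicate disqualifies the programme. Plates go to the analyser only after a clean result and biosafety approval.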